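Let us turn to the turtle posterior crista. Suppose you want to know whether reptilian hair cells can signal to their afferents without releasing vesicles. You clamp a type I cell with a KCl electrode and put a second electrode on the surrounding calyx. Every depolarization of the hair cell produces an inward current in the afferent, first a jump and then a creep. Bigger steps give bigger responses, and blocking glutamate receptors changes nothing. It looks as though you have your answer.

A specialist notices the reservoir of potassium sitting micrometers from the calyx. If that electrode's seal goes, depolarizing commands can expel K+ and reproduce everything I just described. So open those very sweeps with leak subtraction off. Does the hair cell still show membrane charging transients and voltage-gated currents? If you see only a resistor, discard them. Then examine the calyx. Equal jumps at onset and offset point to the artifact, as does a slow time constant matching the one you get by stepping the calyx itself by +10 mV.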